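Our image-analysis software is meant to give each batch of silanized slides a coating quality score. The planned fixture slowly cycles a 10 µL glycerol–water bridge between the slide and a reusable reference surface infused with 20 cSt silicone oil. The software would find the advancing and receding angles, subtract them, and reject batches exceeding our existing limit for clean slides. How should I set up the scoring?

Advancing and receding values come from plateaus, where an edge moves while its angle holds steady. Your fixture won't produce those on the slide. Oil travels from the reference along the bridge, and the glass angle then varies continuously over a wider range than between oil-free plates. The glass edge stays almost still while the reference end does most of the sliding. Software that substitutes the maximum and minimum could therefore reject good slides against your clean-slide limit. Nor should you expect the oil to lower the score by lubricating the glass.

To characterize slides in this fixture, record angle and contact radius separately at both ends with oil present. Fix the volume, speed and gap interval, and save the full curves. They capture the unequal motion, but whether they predict behavior better than dry angles is still an open question.

Your existing limit describes oil-free glass, so apply it only there. Score batches using fresh slides between oil-free plates, and use the measured bridge curves for any application in which a slide faces the infused surface.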